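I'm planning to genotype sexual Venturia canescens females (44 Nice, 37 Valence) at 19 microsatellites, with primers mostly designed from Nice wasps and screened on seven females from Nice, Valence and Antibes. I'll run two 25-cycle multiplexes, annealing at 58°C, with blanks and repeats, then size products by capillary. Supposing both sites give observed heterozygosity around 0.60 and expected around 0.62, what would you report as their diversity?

My first thought is whether these heterozygosities mean what they usually do. Venturia is haplodiploid, but sexual females are diploid, so the ordinary calculations apply.

I do wonder about null alleles, since primers designed mostly from Nice wasps could miss variants in Valence, and seven screening females would not reveal rare mismatches. Blanks and repeats would not help, because a mismatched allele could fail every time. But nulls make heterozygotes look homozygous, pulling observed heterozygosity down much more than expected, so I can size the problem from the gap. Here the inbreeding coefficient is 1 − 0.60/0.62, or about 0.03. Even if I blame all of that on nulls, their average frequency is only roughly 1 to 2%, too little to alter the picture. One poor locus could hide in the mean, but would have little leverage among 19.

Could choosing markers in Nice favour that site's diversity? In principle it could, but the screen included Valence, and Valence shows neither lower expected heterozygosity nor a larger deficit. I see no sign of a bias worth correcting.

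I would report moderately high and essentially equal diversity at these 19 microsatellites: expected heterozygosity about 0.62 and observed about 0.60 in both Nice (44 females) and Valence (37), with FIS about 0.03, close to Hardy–Weinberg proportions. I would give the usual per-locus values alongside and apply no null-allele correction.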